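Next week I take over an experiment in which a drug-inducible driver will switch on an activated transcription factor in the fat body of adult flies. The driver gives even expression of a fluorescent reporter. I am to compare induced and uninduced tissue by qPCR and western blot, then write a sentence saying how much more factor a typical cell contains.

Quoting the bulk fold change could badly overstate the typical cell's response. In this tissue, a driver with a uniform reporter can produce strong nuclear accumulation of an activated factor in just a minority of cells. Both of my assays average over that pattern.

I'll add an immunostain for the factor, using several siblings from each treatment, and measure all DAPI-positive nuclei to find what fraction exceeds the uninduced range. Unless the population rises as one, my sentence will give a tissue average and that fraction, with the intensity distribution shown beside it.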